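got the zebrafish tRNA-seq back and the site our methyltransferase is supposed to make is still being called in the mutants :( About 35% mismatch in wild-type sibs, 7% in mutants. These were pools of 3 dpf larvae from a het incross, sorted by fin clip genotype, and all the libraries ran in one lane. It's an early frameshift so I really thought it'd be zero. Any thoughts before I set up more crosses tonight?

My bet is maternal carryover. Het mothers load eggs with modified tRNA, and often enzyme and its mRNA, so signal can persist at 3 dpf even in a null. Go ahead tonight and collect at 3, 5 and about 10 dpf, if your animal protocol allows. Maternal signal should fade with age.

Next likeliest is a few missorted siblings, so check leftover pool RNA for the wild-type allele. Also compare with unmodified positions to confirm that 7% exceeds background. Index hopping is usually too rare to explain this much.

If the signal plateaus in clean pools, check for exon skipping by RT-PCR, then consider a downstream start or a paralog. Raise some homozygotes too, since if they're fertile, maternal-zygotic mutants are the decisive test.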